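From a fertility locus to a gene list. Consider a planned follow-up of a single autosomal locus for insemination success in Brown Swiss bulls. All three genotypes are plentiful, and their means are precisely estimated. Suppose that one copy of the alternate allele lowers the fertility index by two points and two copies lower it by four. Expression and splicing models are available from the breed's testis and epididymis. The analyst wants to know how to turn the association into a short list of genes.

The association statistics should reflect how the locus acts. At some fertility loci in Brown Swiss bulls, heterozygotes are essentially unaffected and only one homozygous class suffers. For a fully recessive allele of frequency q in Hardy-Weinberg proportions, additive coding keeps roughly 2q/(1+q) of the chi-square signal. Recessive statistics can then yield candidates that would be missed, even through dosage-based prediction models. In that setting, one tries the better recessive coding per variant beside additive input and checks extra genes with simulated null traits.

Here the heterozygote lies exactly halfway between the homozygotes. Each copy costs two points, which is just what the additive model describes. A recessive code would pool two groups with different means and throw information away. The ordinary procedure is correct:

1. Code genotypes as 0, 1 and 2 alternate alleles. Test variants with minor allele frequency above 0.5% in a model that accounts for relatedness.
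2. Align the effect alleles with those of the prediction models, so that directions of effect are meaningful.
3. Run S-PrediXcan for expression and splicing in each tissue, using models with zscore_pval < 0.05 and rho_avg > 0.1. Retain Bonferroni-significant hits whose prediction-performance P value falls below 0.05 divided by the number of hits.
4. Provided the peak reaches P < 5×10⁻⁸, apply coloc.abf within 5 Mb on either side. Retain genes with PP.H4 > 0.8 and PP.H3 < 0.5.

The outcome may be one gene, several or none, and a well-supported gene can colocalize in one tissue while failing in the other. Genes that pass are candidates, since a long haplotype can link a bystander to the causal variant. For this locus, the analyst should use additive statistics throughout and take the resulting list to functional follow-up.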